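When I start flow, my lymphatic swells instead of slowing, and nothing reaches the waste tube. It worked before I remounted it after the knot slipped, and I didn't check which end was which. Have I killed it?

Probably not. It is most likely mounted backwards, so the flow is pushing its valves shut and inflating the inlet end. Lymphatics usually tolerate a brief spell of that at ordinary experimental pressures.

Stop the flow and return both ends to about 3 cmH₂O. Then look at a valve, where the free edges of the leaflets should point towards the outlet. To confirm, raise the waste side 2 to 3 cmH₂O above the inlet. If fluid now passes, it is reversed. You can simply swap the inflow and outflow lines, which is gentler than retying, but keep air out and make sure your pressure channels are reassigned to match.

If nothing passes either way, look for a closed stopcock, a bubble or debris in the outlet pipette, a twist in the vessel, or a tip pressed against the wall. Take the vessel off before flushing a blocked pipette.

Once it flows, give it 20 to 30 minutes at 37 °C. If tone and regular contractions return and it slows with flow, carry on, noting the episode in your records. If it stays floppy, or pumps but ignores both flow and acetylcholine, take a fresh segment. Next time, cut one end at an angle or leave a tag of fat on it so you can always identify the inlet.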